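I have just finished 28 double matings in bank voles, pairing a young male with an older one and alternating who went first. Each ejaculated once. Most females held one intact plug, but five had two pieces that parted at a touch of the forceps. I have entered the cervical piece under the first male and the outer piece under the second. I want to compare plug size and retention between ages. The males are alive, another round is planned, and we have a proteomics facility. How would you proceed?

Change those five entries first. A cervical piece can contain both males' protein, leaving only part of the second male's plug behind it. Your entries would then give the first male too much and the second too little by the same unknown amount. The evidence comes from few matings and offers no correction factor.

For the data in hand, do the following.

1. Keep each piece's position and mass, along with the total.
2. Set both males' masses to missing for these five and any other suspected mixtures. Leave them out of individual mass analyses and state how many you excluded.
3. Keep them in the retention analysis, marking retention as unconfirmed wherever you judged it by eye. Weights cannot show how much of the first plug was lost.
4. Rest every male for at least a week, then weigh his plug from a single mating. Base your age comparison on these weights. Seminal vesicle mass is an alternative if you verify that it predicts single-male plug mass in your colony.

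Intact plugs usually belong to the second male, but some are fused. To confirm origin next round, use labelling.

1. For at least 40 days, feed one male per pair a diet with half its lysine labelled with carbon-13. Feed his rival a matched unlabelled diet.
2. Sample both ends of each intact plug and both halves of every separate piece.
3. Digest with trypsin and run mass spectrometry. Select an abundant plug peptide that has one lysine and occurs in all samples.
4. Calculate the labelled male's share as H / [r(H + L)], where H and L are the heavy and light peak areas and r is the heavy fraction in his own protein. Confirm from single matings that r is about 0.5.
5. Check that other plug peptides agree.

Assign confirmed single-male plugs directly. For mixed ones, do not multiply a sample's share by the total mass, because composition can vary along the plug.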